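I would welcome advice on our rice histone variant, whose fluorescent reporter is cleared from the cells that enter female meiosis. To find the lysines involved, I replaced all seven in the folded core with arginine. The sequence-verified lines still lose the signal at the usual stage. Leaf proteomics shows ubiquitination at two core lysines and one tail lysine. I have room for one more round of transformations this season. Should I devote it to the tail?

Save room for the core. Make four constructs: each of the three ubiquitinated lysines changed alone, and all three changed together. Your seven-site mutant could be cleared on time despite containing a substitution that would preserve the histone by itself, because the other six may undo its effect. Nobody knows how common that is, and the core may prove irrelevant, but extra lines of the existing construct cannot settle it.

Use an inducible promoter, since a stabilized histone could abort gametophytes. While the plants regenerate, compare your current mutant with the wild-type reporter in younger ovules and in surrounding cells that retain it. Weak fluorescence would further undermine the negative result. Make the singles even if it looks normal.

Score the proportion of stage-matched cells with signal separately for each line, and look for agreement among lines. If the triple and one single persist, follow up with the other two substitutions together. If only the triple persists, test pairs.

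Check localization and photobleaching recovery to exclude tighter chromatin binding. Naming a ubiquitin acceptor will still take biochemistry from the relevant cells.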